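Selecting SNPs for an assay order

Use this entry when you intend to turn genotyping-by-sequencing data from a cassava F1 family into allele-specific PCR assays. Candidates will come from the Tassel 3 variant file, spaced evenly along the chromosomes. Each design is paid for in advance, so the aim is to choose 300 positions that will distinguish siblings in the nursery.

1. Call the reads with GATK too. In cassava, Tassel 3 can give some 30-fold more spurious SNPs, even at genotype quality (GQ) 99. These apparently monomorphic sites would waste assays, and checking segregating markers misses them.
2. Exclude unrelated plants, repeats and fixed non-reference sites, which distort the counts. Require about 80% of plants called after GQ filtering, without a minor allele frequency (MAF) cutoff.
3. Group sites by heterozygous fraction, because it indicates which calls are wrong. Below 0.2, count minor-allele carriers. From 0.2 to 0.8, count minor-allele homozygotes if MAF ≤0.37, and homozygous parents otherwise. Above 0.8, count homozygous progeny. This tally still awaits comparison with independent genotypes.
4. Vary GQ until both callers give equal numbers of calls in the two middle groups, since their scores aren't interchangeable.
5. Compare SNP counts below 0.2 first, because the excess collects there. Discard that group if it is large, then order from the middle groups of the caller with fewer errors.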